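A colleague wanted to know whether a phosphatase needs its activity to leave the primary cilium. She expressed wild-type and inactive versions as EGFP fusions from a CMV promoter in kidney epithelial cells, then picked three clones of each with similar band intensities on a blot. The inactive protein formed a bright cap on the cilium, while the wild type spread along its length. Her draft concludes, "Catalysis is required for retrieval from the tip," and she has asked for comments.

The draft should claim only that this EGFP fusion accumulates. EGFP associates weakly with itself and could hold a protein wherever it becomes crowded. If only the inactive phosphatase reaches that concentration, the wild type will look normal despite its identical tag. The blot cannot reveal concentration at the tip, and every clone carries EGFP.

Before discussing retrieval, she should rebuild both versions with an unrelated monomeric tag such as mCherry, preserving promoter, linker and fusion position. She should confirm that the new wild type is active and image all four constructs at similar expression. From base-to-tip profiles, she can calculate (tip − background)/(shaft − background) using mean intensities. A value near one means no enrichment.

If the mutant exceeds wild type under both tags by more than clones vary, trafficking deserves study with a transport marker in a second color. If the cap vanishes, it is a likely artifact and should leave her model. Red tags can also mislead, so staining the untagged mutant would settle a disagreement. How often this artifact occurs is unknown.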